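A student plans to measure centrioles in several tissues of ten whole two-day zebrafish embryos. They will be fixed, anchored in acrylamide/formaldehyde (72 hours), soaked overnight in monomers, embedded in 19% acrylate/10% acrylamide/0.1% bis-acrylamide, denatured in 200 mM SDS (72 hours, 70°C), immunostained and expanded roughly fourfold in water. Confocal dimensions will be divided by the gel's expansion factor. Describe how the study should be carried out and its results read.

My main question is whether a centriole inside an embryo expands as much as the surrounding gel. Tough, collagen-rich or mineralised tissue can resist swelling, but a two-day embryo is small and soft, with essentially no bone and little cartilage. Long anchoring and overnight infiltration should reach its centre, and three days in hot SDS should loosen it thoroughly. Resistance large enough to mimic a 20% size difference would probably show as tearing or distortion. I expect errors of roughly a few percent.

I also consider resolution. A centriole about 200–250 nm wide becomes nearly 1 µm, which is measurable laterally, although axial blur makes tilted ones unreliable.

I would proceed as planned, dechorionating the embryos, infiltrating cold and allowing long tubulin antibody incubations. I would expand each gel to a stable size, measure its own factor, and confirm it against embryo landmarks recorded beforehand. Using a water-immersion objective, I would measure length and wall-to-wall diameter on centrioles lying nearly flat, checking that end-on examples look circular. The corrected values can then be read as good estimates of native dimensions, and differences between tissues that clearly exceed a few percent and recur across embryos as biological.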